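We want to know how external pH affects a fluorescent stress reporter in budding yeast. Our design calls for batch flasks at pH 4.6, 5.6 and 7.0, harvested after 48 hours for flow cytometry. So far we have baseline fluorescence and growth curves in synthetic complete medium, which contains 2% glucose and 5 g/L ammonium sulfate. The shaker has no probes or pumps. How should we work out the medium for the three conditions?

The telling detail is that ammonium supplies the bulk nitrogen and nothing corrects the pH during growth. The recipe follows from that.

1. Start with the source of the drift. Cells release protons as they assimilate ammonium, so ordinary medium ends up near pH 3.5. The starting pH therefore says little about what harvested cells have experienced.

2. Consider absorbing that acid. Strong citrate-phosphate can do it, but at pH 7 even about 35 mM produces a long lag. The reporter could then reflect buffer stress. Tris at 100 mM slows growth and still lets pH collapse.

3. Consider removing the source. With urea alone, pH creeps upward instead, and S. cerevisiae can start much later and grow more slowly.

4. Combine the opposing effects. Using 2.5 g/L ammonium sulfate with 2.5 g/L urea preserves growth and cancels much of the drift. This step matters most, and its ratio is empirical. Complete the medium with 20 g/L glucose, your supplement and 1.7 g/L yeast nitrogen base lacking amino acids and ammonium sulfate.

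5. Cover the small remainder with one-tenth-strength citrate-phosphate. Use 9.4 mM Na₂HPO₄ and 5.3 mM citric acid for pH 4.6, 11.6 and 4.2 mM for pH 5.6, and 16.5 and 1.8 mM for pH 7.0. Each mM requires 1 mL of 1 M stock per liter. Keep this strength throughout, so that the conditions remain comparable.

6. Adjust each complete medium with either stock, then sterilize by filtration, because urea breaks down when heated.

Cancellation is incomplete, so allow for a drop of a few tenths of a unit, reaching about half a unit near neutrality. The evidence covers few strains and one mixing ratio. Run pilot flasks beside unbuffered standard medium, comparing lag, growth rate and final density, and read supernatant pH initially, midway and at harvest. If lag lengthens, reduce the buffer.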